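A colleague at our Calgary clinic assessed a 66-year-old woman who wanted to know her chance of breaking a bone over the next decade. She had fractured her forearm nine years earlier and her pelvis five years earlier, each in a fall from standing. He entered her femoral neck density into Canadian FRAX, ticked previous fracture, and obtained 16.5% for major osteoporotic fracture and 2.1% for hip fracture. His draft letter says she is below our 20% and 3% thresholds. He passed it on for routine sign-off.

Sent as drafted, the letter would place her below two thresholds that she probably exceeds. The inputs are correct, but the previous fracture box gives two fractures the same weight as one, and bone density does not make up the difference.

She has two distinct, diagnosed low-trauma fractures, both more than two years old. Neither is at an excluded site, meaning the skull, neck, hands, ankles or feet. That history calls for multiplying major fracture probability by 1.3 and hip probability by 1.7, even though her spine and hips have never broken. Her estimates become 16.5% × 1.3, or about 21.5%, and 2.1% × 1.7, or about 3.6%. Please base the letter and the treatment discussion on those.

For future letters, one old clinical vertebral fracture takes only the 1.3 on major risk. One fracture elsewhere, even at the hip, takes nothing.

Quote her original figures alongside the revised ones. The factors await outside validation, the hip factor is uncertain, and the excess after exactly two fractures may be somewhat smaller.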